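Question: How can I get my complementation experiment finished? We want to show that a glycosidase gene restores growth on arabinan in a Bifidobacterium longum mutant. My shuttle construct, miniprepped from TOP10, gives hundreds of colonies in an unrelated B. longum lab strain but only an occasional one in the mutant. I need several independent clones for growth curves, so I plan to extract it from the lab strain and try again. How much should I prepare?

Best answer: Change the source before scaling up. Retransform your verified construct into dam⁻ dcm⁻ E. coli, purify it and use 0.5–1.5 µg per electroporation. Sharing a species name does not guarantee even partial protection from restriction. The lab strain's methylation can perform worse than none, possibly because some enzymes attack methylated DNA, and TOP10 adds marks too. Reserve bifidobacterial donors for derivatives of your recipient or verified matches. The penalty's frequency is unknown, so compare equal DNA amounts in your mutant if you still want to try that route.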